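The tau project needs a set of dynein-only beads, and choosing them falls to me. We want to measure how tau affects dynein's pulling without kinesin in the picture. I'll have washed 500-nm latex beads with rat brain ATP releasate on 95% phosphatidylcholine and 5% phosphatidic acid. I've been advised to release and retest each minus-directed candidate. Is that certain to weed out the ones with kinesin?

No, a bead can pass and still have kinesin. I need the retest anyway, since these beads usually stick to one direction per placement and about half switch on one retest. Skipping it would put many mixed beads into the tau comparison.

I'll raise each candidate clear of microtubule and coverslip, blink the trap off, catch the same bead and set it back on that microtubule after a few seconds. More placements give stronger evidence of absence. I'll reject any bead that pulls plusward and keep those that stay minus-directed over several placements, logging the count.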